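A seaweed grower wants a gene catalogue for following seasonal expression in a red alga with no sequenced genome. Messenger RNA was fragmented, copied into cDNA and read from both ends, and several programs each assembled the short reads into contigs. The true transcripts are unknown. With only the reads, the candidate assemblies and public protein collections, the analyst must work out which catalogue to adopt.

Reads sample transcripts, so approximately

P(read) = Σ P(contig) × P(read | contig),

summed over contigs. Omitting a transcript leaves all its reads poorly explained. Duplicating a contig merely divides its abundance between copies, leaving the sum unchanged. A false join also leaves most reads explained. RSEM-EVAL builds on this likelihood, and its size penalty need not outweigh the extra reads a bloated assembly captures.

TransRate instead grades each contig's read support. Copies compete for reads and suffer, whereas accurate fragments can do well. Either score alone thus largely preselects its winner.

It follows that you should run both, with identical reads and length cutoffs, and measure what each overlooks. Count complete BUSCOs and proteins nearly covered by single contigs for full-length recovery. Compare duplicated BUSCOs and TransRate's uncovered bases for redundancy. When rankings diverge, exclude clearly fragmented or incomplete catalogues, adopt the least redundant of the similarly complete remainder, and report both scores.

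That last rule is an untested heuristic. Laboratories also differ on how often rankings reverse, so verify it for this alga.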